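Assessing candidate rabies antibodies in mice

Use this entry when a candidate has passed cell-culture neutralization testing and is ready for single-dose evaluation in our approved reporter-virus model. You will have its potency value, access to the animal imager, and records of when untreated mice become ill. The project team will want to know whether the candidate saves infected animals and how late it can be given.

1. Reserve at least four months of housing. This matters most, because even immunocompetent mice can outlive controls, scan clear, and then die over two months after infection.

2. Assign separate dosing groups before and after imaging shows nervous system invasion. Earlier generally works better, but confirm this against final survival.

3. Scan the inoculation site, spine and brain throughout. Suppressed virus can reappear two to three weeks after dosing, or later, and brain signal can precede illness by days.

4. Determine the half-life and compute the fraction left as 0.5^(days since dosing/half-life). This relates any rebound to declining antibody.

5. Include treated mice lacking adaptive immunity. Matching rebound times in intact mice point to failed host control.

6. Compare an equally neutralizing, Fc-disabled antibody, because survival can depend on effector functions that potency assays miss.

7. Test survivors' brains by quantitative RT-PCR, since scans miss small burdens.

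Results are inconsistent across laboratories, so recheck these patterns for every candidate and dose. Nothing found here justifies delaying human post-exposure prophylaxis.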